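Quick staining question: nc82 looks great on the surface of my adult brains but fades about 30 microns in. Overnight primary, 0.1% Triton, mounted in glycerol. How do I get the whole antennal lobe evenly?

Most likely the antibody isn't getting in, as nc82 penetrates slowly.

1. Remove the tracheae, fix in 4% paraformaldehyde for 20 minutes at room temperature, then wash and block with 0.5% Triton, adding 5% goat serum for blocking.
2. Incubate in nc82 supernatant at about 1:30 for two to three days at 4°C, rocking, then in secondary for two days. Keep Triton throughout and wash three times for 20 minutes after each.
3. Equilibrate in mountant overnight, then mount anterior side up with spacers.

To check the optics, image an existing brain from the back. A bright shell on every side, even at depth, means poor penetration. If deep edges fade too, use a glycerol or silicone objective and ramp the laser with depth, or dehydrate, clear in xylene and mount in DPX.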